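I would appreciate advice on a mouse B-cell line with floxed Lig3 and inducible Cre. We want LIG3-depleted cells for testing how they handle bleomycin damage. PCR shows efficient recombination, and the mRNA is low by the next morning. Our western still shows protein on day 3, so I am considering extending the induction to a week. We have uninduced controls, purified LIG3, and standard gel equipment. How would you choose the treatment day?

Most people would keep blotting until the band disappeared, but that risks treating dying cells. After LIG3 deletion in chicken DT40 cells, extract ligation collapses by days 2 to 3, while the band persists past the start of apoptosis around day 4. This unexplained mismatch comes from one system and one antibody, and results elsewhere are mixed, so establish your own timing by activity.

1. Sample induced and control cultures daily through day 5, adding day 3.5, and score apoptosis each time. Continue longer if your line declines slowly.
2. Freeze and thaw the cells three times in hypotonic buffer, extract with 500 mM KCl, clarify, and dialyze.
3. Mix 0.5 to 2 µg of extract with 50 ng of linearized, cohesive-ended plasmid in 20 µl of 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. Incubate for one hour at 25°C.
4. Deproteinize, run an agarose gel, and calculate products/(products + linear substrate), counting circles, dimers, and multimers. Read residual activity from dilutions of control extract.
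5. Check specificity with ligase-deficient extracts. In DT40, this reaction mainly reports LIG3 without immunoprecipitation, but LIG1 or LIG4 could contribute more in your cells.
6. Confirm that depleted extract stays inactive at 5 µg as well as 0.5 µg, and that about 5 ng of purified LIG3 restores joining, which argues against inhibitors or spoiled extract. Cross-check by nick ligation of labeled oligo(dT) on poly(dA).
7. Add bleomycin after activity reaches its floor and before apoptosis rises, even if the band remains.

Cellular repair may still be normal, because LIG4 handles most double-strand breaks and LIG1 supports alternative end joining. Disable canonical joining if you want to examine the alternative route. Finally, confirm your conclusions in null cells sustained by another mitochondrially targeted ligase, since trace LIG3 could hide a defect and early apoptosis could mimic one.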